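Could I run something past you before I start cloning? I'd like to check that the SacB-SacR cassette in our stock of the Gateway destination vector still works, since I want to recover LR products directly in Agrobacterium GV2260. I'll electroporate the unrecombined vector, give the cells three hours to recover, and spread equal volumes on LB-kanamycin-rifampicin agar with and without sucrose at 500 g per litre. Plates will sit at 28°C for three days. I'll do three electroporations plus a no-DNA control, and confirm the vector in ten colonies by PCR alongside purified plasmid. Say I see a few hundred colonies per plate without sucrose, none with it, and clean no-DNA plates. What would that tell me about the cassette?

I first ask whether cells with a dead cassette could grow on those sucrose plates. At 500 g per litre, the sucrose is 50% w/v, or about 1.5 M, ten times the usual 5% for sacB selection. Together with LB, that gives roughly 2 osmoles per kilogram or more. I would expect this to stop Agrobacterium forming colonies in three days regardless of SacB, especially after electroporation.

Would the controls reveal that? The sucrose-free plates and PCR show that the vector went in, and the no-DNA plates show that antibiotic selection works. None shows that a kanamycin-resistant cell lacking functional sacB can grow on this medium.

So the result would tell you essentially nothing about the cassette, because working and broken versions would both give empty sucrose plates. I'd use 50 g per litre and plate GV2260 carrying a comparable kanamycin-resistant binary vector without sacB alongside. If that control grows about equally on both media while your destination vector's count drops roughly a hundredfold or more on sucrose, I'd trust the cassette for cloning.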